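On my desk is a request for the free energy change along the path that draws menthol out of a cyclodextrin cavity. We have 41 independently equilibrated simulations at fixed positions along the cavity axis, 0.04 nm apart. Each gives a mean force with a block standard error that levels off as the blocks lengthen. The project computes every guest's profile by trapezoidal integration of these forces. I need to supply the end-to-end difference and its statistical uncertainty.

Can I use the block errors as they stand? They cause trouble when they are imposed as the entire noise of a Gaussian process whose kernel is being learned. The length scale can then shrink to chase model mismatch, and the remedy is to infer the noise too. But this project uses the trapezoidal rule. Its weights depend only on the grid, so there is no length scale to collapse, and the variances cannot alter the curve. Ordinary error propagation is right.

I will convert each mean force to a free energy gradient gᵢ, minding the sign, and calculate ΔF = Σᵢaᵢgᵢ. The weights aᵢ are 0.02 nm at the two ends and 0.04 nm elsewhere. Because the runs are independent, the standard error is √(Σᵢaᵢ²sᵢ²), where sᵢ is the block error at position i.

As always, I will repeat the integral with every second point to see whether the grid is fine enough. Then I will report the difference with its propagated error, labeled as sampling uncertainty.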